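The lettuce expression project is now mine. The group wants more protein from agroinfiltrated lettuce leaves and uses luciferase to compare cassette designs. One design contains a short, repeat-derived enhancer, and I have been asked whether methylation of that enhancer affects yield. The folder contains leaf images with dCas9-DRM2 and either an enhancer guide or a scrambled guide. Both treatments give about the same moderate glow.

Images like these arise after T-DNA enters the nucleus, where the plant's own methylation machinery can reach it as well as our enzyme. If the plant methylates the enhancer in both patches, they will look alike however much methylation matters. An insensitive enhancer or weak DRM2 would give the same picture.

I therefore need to take methylation away. I will target the human TET1 catalytic domain with dCas9, trying the middle and each end of the enhancer in separate patches. Dead TET1 and bare dCas9 will control for binding.

For each leaf, I will calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1), then test log R against zero across plants. R above one would mean methylation costs us expression, while R below one would mean it helps.

The case for host methylation is slim and comes from N. benthamiana, so I will check lettuce by bisulfite sequencing both guide treatments. A low baseline sends me back to the methyltransferase. Without a change in methylation, equal brightness settles nothing.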